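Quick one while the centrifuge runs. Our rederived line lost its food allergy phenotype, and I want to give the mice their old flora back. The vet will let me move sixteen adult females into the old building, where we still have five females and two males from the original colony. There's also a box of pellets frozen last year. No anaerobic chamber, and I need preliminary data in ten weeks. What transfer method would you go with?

I'd give antibiotics, then cohouse them with the five original females. Coprophagy gives repeated doses of fresh flora, so you won't need an anaerobic chamber. Depleted mice can look donor-like within a day or so, whereas gavage takes about a week.

1. Freeze baseline pellets from everyone. Established adult flora can resist newcomers, so give all sixteen recipients seven days of antibiotics, then a day of plain water.
2. Set up four cages, each with one untreated donor and three recipients. Keep the other four recipients in two separate cages as controls, and handle them first.
3. Cohouse for two weeks, adding soiled bedding from the males and spare female twice weekly. Sequence pellets in week one, since some transfers fail. Look for donor taxa, as total 16S load rebounds even without transfer.
4. Collect pellets again and start sensitising, which leaves nearly seven weeks for your protocol and analysis. Include original mice if you can spare them, to confirm that they still react.

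If the females fight, gavage on three alternate days, allow at least a week and verify. Use 200 µl of fresh slurry at about 100 mg/ml in PBS with 0.05% cysteine, within fifteen minutes of collection. Keep the frozen pellets as a backup, since their viability is uncertain.

If the vet agrees, breed the spare original female now, and bank fresh faeces in 15% glycerol at minus 80. Allergy susceptibility is partly set early in life, so adults may acquire the flora without the phenotype. If that happens, breed your colonised females and test their pups.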